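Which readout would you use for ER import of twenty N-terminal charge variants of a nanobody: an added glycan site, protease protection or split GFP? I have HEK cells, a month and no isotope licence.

I'd use the added glycan site, read by western blot. It needs no label and shows glycosylated and unglycosylated protein in one lane, so each variant gives you a ratio. Put the site at the C-terminus, because acidic residues between the leader and a nearby sequon can prevent glycosylation despite normal import and cleavage. This varies between constructs, so if you must use an N-terminal site, check acidic variants with PNGase F and protease protection.

1. In week one, order or clone the variants with an identical leader, a C-terminal opsin glycosylation tag and then a linker and HA tag, since sites right at the end are used poorly. Check the nanobody for native sequons, and include leaderless and Asn-to-Gln controls.

2. In week two, pilot the parent and controls. Transfect 12-well plates with about 0.5 µg DNA and 1.5 µg PEI per well, harvest at 20 to 24 hours in SDS buffer, and run 15% or Tricine gels onto 0.2 µm membrane. Expect 2 to 3 kDa per glycan, and confirm with PNGase F.

3. In week three, run the panel in three independent transfections, with and without 10 µM MG132 for the last four hours. Unimported protein is often degraded, which makes poor variants look efficient. Score the glycosylated fraction with the parent on every gel, and blot the medium too, since secretion removes imported protein. If most escapes, add brefeldin A at 5 µg/ml for those four hours.

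4. In week four, repeat and confirm the three or four most interesting variants.

Protease protection is best for that confirmation, especially when a variant looks cleaved but unglycosylated. Treat digitonin-permeabilised cells with about 50 to 100 µg/ml proteinase K for 30 minutes on ice, with and without Triton, stop with PMSF and blot for BiP as the lumenal control. It is too fiddly for all twenty.

Split GFP wins for hundreds of variants or if you already have an ER reporter line, but its signal also reflects expression and stability, and validation could take much of your month.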